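When does a narrow error bar deserve your trust? Take plankton whose RNA suggests that they switch from photosynthesis to feeding each summer. You can resample the sequences endlessly and keep that switch, then lose it by identifying species with another database, probably because the references have different gaps.

Or take a drug that lengthens mouse lives. A fitted curve attributes the benefit to slower ageing, with impressive significance, but another cohort may favour lower baseline mortality. Probably the curve's parameters compensate for one another as conditions shift. Both calculations of uncertainty leave out something that matters.

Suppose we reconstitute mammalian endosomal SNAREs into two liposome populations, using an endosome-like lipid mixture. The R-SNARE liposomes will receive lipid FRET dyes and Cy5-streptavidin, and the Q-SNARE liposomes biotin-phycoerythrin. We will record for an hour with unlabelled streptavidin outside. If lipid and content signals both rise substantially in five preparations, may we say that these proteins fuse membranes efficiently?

Notice that two readouts and five preparations all rest on a single distribution of labels. Evidence with a common foundation can be wrong in unison. That distribution is our database, or our one cohort, and “efficiently” is our detailed classification. It might be too generous. For endosomal proteins this is a suspicion, since we have a shared pattern and no established mechanism. And unlike another mouse cohort, a sixth preparation would not test it.

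We do know that with neuronal SNAREs and synaptotagmin-1 C2AB, moving the probes to the opposite populations can sharply reduce both signals, even with leakage controlled. So put the dyes and Cy5-streptavidin in Q-SNARE liposomes, and biotin-phycoerythrin in R-SNARE liposomes. Confirm that these match the originals in size, protein and lipid, then run both pairings together across preparations. If orientation is unimportant, they should agree within preparation variability. Only then calibrate the amplitudes and discuss efficiency.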